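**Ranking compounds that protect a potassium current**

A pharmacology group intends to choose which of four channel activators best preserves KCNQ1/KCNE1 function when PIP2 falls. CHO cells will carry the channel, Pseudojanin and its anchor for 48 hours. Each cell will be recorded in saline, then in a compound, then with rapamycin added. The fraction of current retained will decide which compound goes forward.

The two days that channel and enzyme spend together are the critical detail. With its anchor present, Pseudojanin leaves very little KCNQ1/KCNE1 current even before rapamycin. Retained fractions would therefore rank the compounds on a remnant while concealing the main loss.

Before ranking, compare channel-expressing cells carrying active enzyme and anchor, dead enzyme and anchor, or neither. Give the enzyme groups equal DNA and expression time. Select by fluorescence, with no minimum current. Two minutes after break-in, before any drug, measure end-of-pulse and tail currents and divide by capacitance. Outcomes are not uniform across laboratories, so this local check matters. If currents are unworkably small, try reduced or shorter expression, or consider a voltage-sensitive phosphatase.

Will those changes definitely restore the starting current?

No. None is an established remedy, and each requires the density comparison again.

Where active and dead baselines agree, rank compounds by their ratios against time-matched dead controls. Where the active baseline stays lower, report the shortfall and claim protection only of the current that survived expression.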